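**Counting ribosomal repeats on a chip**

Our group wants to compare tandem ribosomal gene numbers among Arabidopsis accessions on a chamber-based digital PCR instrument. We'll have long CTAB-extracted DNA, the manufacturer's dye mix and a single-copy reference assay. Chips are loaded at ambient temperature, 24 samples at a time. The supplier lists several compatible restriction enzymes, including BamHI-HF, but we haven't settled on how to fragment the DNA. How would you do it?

**Best answer**

Whichever method you choose, your measurement will depend on a preparation step whose success the instrument doesn't report. Such steps are easily folded into the next reaction because the ingredients are called compatible. Yet an ingredient can be harmless to that reaction while doing little of its own work there, and you still get an answer.

Your preparation must release repeats so that they enter chambers independently. Any that stay linked will be counted together, lowering the estimate. Differences in how much your extracts were sheared could then pass for differences between accessions.

There is a specific reason for caution. In QX200 EvaGreen droplet mix, BamHI-HF and HindIII-HF do very little in a quarter of an hour at room temperature and need 37 °C, while ScaI-HF cuts without warming. The cause isn't known, so I can't say whether your mix behaves likewise.

Pick an enzyme with a site in every repeat and none in either amplicon. Then try it in your actual mix, using 5.5 U and roughly 140 ng of DNA in 22 µL, for 15 minutes at ambient temperature and, in parallel, at 37 °C. Run a gel that includes undigested DNA and a standard-buffer digest. Choose a condition that smears like the latter, and confirm its copy number against a predigested sample. If neither passes, change enzymes, or digest separately and dilute into the mix before loading the chip.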